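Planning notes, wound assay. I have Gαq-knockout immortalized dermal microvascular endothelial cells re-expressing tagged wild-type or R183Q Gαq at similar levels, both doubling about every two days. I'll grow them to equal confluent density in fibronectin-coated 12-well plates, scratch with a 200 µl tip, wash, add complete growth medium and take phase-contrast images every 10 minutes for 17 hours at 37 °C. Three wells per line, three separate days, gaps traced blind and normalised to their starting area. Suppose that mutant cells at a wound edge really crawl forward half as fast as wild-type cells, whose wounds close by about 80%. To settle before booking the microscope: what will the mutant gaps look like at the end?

A scratch closes mainly because the cells along its two edges crawl inwards. While those edges advance steadily and have not met, the area recovered is proportional to their speed, so half the speed gives half the closure from a similar starting width.

Division also supplies cells, so could growth be mistaken for migration here? A two-day doubling time allows roughly 28% more cells in 17 hours, and contact inhibition will hold a confluent sheet below that. More importantly, the lines start at the same density and double at the same rate, so growth gives neither an advantage. Any small shared contribution could narrow the contrast a little, but would not create or erase a twofold difference in speed.

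The mutant wounds should therefore close by roughly 40%, leaving about 60% of the starting area open, against about 20% for wild type. At 17 hours the mutant gaps will be obvious cell-free lanes, around three times as wide as the wild-type ones. I'll book the microscope for the experiment as planned.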